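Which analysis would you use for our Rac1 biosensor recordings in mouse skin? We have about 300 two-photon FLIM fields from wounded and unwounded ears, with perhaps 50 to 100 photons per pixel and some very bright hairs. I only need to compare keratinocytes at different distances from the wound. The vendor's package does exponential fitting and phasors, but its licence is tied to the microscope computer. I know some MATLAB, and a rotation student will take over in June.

I'd use phasors, pooling photons by cell or distance band. At 50 to 100 photons, single pixels won't support a two-component fit, whereas phasors need no decay model and help expose hair and collagen contamination. Since you know MATLAB, I'd write one short batch script that runs away from the microscope.

1. Export the raw decays and check that one file opens, for example with Bio-Formats, before doing all 300.
2. Calibrate with a known lifetime standard recorded at the same settings, or use the collagen second harmonic as an approximately zero-lifetime reference if it reaches your detector.
3. Mask hairs by intensity and phasor position, then expand the mask by a few pixels to catch their halos. Exclude follicles, scab and dermis too.
4. Draw the wound edge and use bwdist to make bands, starting at about 50 µm wide. Keep to one epidermal layer, and use stage coordinates for fields that miss the wound.
5. Sum the decays in each region, aiming for several thousand photons, subtract the background and calculate the phasor. Phase lifetime is a convenient readout, with shorter donor lifetimes meaning more active Rac1 in the usual FRET designs.
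6. Plot one distance curve per mouse alongside the unwounded values, treating mice as your replicates.

Try ten varied fields first, check a few against the vendor's phasors, then freeze the settings. Also plot lifetime against brightness, because fast autofluorescence shortens the apparent lifetime of dim cells and can mimic a gradient near the wound. A wounded, sensor-negative ear is the best check on that. If it matters, fit two components to each whole masked field, fix the fast lifetime when fitting each band, and report only the slower one. First check that the fast component matches the negative ear, since it could also contain real FRET.

If the student prefers not to code, FLIMfit is free and has a graphical interface, and its global fitting is the better choice if you later want FRET fractions. PhasorPy suits someone who knows Python. For June, leave the saved masks, a spreadsheet linking files to mice and calibrations, and one worked example that the student reruns while you're still available.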